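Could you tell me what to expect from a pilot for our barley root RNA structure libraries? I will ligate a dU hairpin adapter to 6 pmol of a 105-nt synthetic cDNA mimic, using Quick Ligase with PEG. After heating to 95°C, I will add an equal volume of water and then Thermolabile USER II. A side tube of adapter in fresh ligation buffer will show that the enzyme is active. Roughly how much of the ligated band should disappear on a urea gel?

Expect only about a tenth of it to disappear, even though the adapter in your side tube will be cut almost completely. That tube cannot tell you how ligated product behaves in a heated, diluted ligation, and relying on it would send mostly closed hairpins into PCR. The cause is unknown. The heated mixture may contain an inhibitor, or half-strength buffer may not suit the enzyme.

Here is how I would run the pilot.

1. Ligate and heat the mimic exactly as you will the barley cDNA, making enough to divide three ways.
2. Give the first portion USER II directly, as you planned. Give the second USER II plus CutSmart at a final 1×.
3. For the third, mix 10 µL of ligation with 40 µL of water, purify it on an RNA Clean & Concentrator column, and elute in 10 µL.
4. To 5 µL of that eluate, add 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II at 1 U/µL. Incubate all the digests for 15 minutes at 37°C.
5. Run each on the urea gel beside its own no-enzyme control, handled and loaded identically.
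6. Measure the intact ligated band. The cleaved fraction is 1 − (treated intensity / untreated intensity).

The purified portion should be about 85% cleaved. With picomoles of a product near 100 nt, the column will cost you about 10%. That result belongs to the whole procedure, which changes the buffer while removing ligase and PEG, so follow all of it at first. If your root samples give only trace cDNA, measure recovery at that input too.

Keep direct addition if it cuts well in your hands, and skip the column if adding CutSmart is enough. Otherwise, purify every barley ligation and digest it in CutSmart.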